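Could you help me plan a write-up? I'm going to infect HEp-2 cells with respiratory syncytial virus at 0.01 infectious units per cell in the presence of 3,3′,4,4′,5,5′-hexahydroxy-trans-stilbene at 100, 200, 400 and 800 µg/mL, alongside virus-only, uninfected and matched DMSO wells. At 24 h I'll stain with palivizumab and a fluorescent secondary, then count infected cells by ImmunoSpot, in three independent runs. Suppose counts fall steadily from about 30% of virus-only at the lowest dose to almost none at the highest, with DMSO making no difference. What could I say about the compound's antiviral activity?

Start with what ImmunoSpot counts, which is attached cells displaying enough RSV F protein to stain. A spot disappears if infection is blocked, but also if the cell dies, detaches or stops making protein. Your DMSO wells control for the solvent, but none of your wells shows what the compound does to the cells.

That matters at these doses. The compound is about 276 g/mol, so 100 to 800 µg/mL is roughly 0.36 to 2.9 mM. It also carries two pyrogallol rings, which readily autoxidise in culture medium to give hydrogen peroxide and reactive quinones. At a few micromolar, toxicity would be an open question. Here, converting even a modest fraction could supply around a hundred micromolar peroxide or more, and substantial injury over 24 h is likely even at your lowest dose. With only a small minority of cells infected, the spot count tells you almost nothing about the rest of the monolayer.

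Brown oxidation products could also dim the fluorescence and push spots below threshold. Washing should remove much of that colour, so I would rank this well behind cell damage.

A compound with no specific antiviral action would therefore give just the curve you describe, reproducibly in all three runs. You could report fewer F-positive cells at 0.36 to 2.9 mM, but you could not call it antiviral activity, and cytotoxicity is the likeliest explanation. Before writing up, extend the series down to about 1 µM, count nuclei in the same wells, and measure viability in uninfected cells given the same 24 h exposure. Use an ATP assay after washing, since this polyphenol can directly reduce MTT and resazurin and make dead wells look alive. A catalase arm would test the contribution of peroxide. You can claim antiviral activity if infection falls at concentrations that leave cells healthy, ideally with a CC50 at least tenfold above the EC50.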